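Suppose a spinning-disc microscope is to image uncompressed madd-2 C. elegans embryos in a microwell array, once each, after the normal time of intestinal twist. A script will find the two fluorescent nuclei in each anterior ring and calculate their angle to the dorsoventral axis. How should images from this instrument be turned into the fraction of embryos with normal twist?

Begin with what produces each bright spot. A nucleus's position is its cell's position plus its own offset within that cell. The nuclear angle therefore measures ring rotation only if those offsets turn with the ring. That cannot be assumed in madd-2 embryos, where defective rings can contain dorsal and ventral nuclei, in a proportion yet to be determined.

It follows that the cells themselves must be measured. Label membranes, image stage-matched embryos at 393–441 minutes, and compare boundaries with the dorsal and ventral midlines in transverse projections. A completed ring has one cell roughly centred on each. Most wild types complete int2, int3 and int4, while almost no mutants do.

Next, opposite quarter-turns both leave one cell above the other, so that arrangement alone cannot give direction. This matters because mutant int2, when it turns fully, usually turns counterclockwise from the front. Add low-intensity time-lapse imaging from before rotation, confirming that wild-type int2 goes clockwise.

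Count twist as normal only when both the boundaries and the tracked direction match wild type.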